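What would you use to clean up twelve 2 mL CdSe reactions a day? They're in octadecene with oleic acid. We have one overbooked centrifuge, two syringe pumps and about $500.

I'd keep precipitating them and spend the money on your own mini centrifuge. A basic model taking 2 mL tubes costs roughly $150 to $300, and well-flocculated dots don't need much force. Aim for twelve places and at least 5,000 g.

Split each reaction into four polypropylene tubes, each with 0.5 mL crude, 0.2 mL toluene and about 1.2 mL of 3:1 acetone and ethanol. Spin for three to five minutes, decant, redissolve in a little toluene and combine into one tube, about 0.5 mL in total. Precipitate once more with ethanol. With twelve places, that's five spins for the whole day. If you only need spectra, work up just one tube per reaction.

If you get an oil, add more toluene and acetone. Avoid precipitating with methanol alone, which doesn't mix with octadecene, and stop at two or three washes, since more can strip ligands and dim the dots. Keep the centrifuge in the hood with the tubes tightly capped.

If one precipitation's purity is enough, your pumps could instead load each reaction onto a 24 mL column of nonporous, octadecyl-silanized glass beads. Load with methanol so the dot-bearing oil coats the beads, as precipitated dots won't stick. Wash with methanol, then briefly ethanol, and elute with hexane. Check recovery on one reaction first.

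For samples that must be especially clean, follow one precipitation with a gravity column of Bio-Beads S-X1 in toluene. It's gentle, but tedious twelve times a day.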